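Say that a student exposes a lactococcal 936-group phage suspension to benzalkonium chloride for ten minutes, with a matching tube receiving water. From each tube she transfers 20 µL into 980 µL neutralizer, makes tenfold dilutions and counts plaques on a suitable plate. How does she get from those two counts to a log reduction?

The sanitizer is benzalkonium chloride, which gives consistent titers with these phages. The erratic counts seen with a PHMB product therefore don't affect her calculation.

Let the tube contain T plaque-forming units per mL. Neutralization leaves T ÷ 50. Plating v mL at a further fractional dilution d gives an expected count of N = T × v × d ÷ 50. Rearranging gives T = 50N ÷ (v × d).

The fraction remaining is treated T divided by control T. She takes its negative logarithm and reports log₁₀(control T ÷ treated T).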